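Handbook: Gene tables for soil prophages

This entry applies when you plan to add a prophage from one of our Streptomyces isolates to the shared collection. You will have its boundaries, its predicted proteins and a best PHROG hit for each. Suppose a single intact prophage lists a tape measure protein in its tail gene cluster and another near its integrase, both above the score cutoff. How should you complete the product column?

Each product name is inherited from the protein's closest family, so any error in that family's name is inherited too, however strong the hit. It isn't known whether these prophages are affected, but checking takes little time.

1. Look for repeats of roles that usually occur once. A tailed phage normally has one tape measure protein, so start with the copy outside the tail cluster.
2. Make its profile with HHblits and UniRef30, then search pdb70 for evidence independent of the family name. Use the first hit whose probability exceeds 80% and whose E-value is below 1e-3.
3. See how much of the protein aligns, since a small domain cannot identify the whole.
4. Read the surrounding genes as a second line of evidence. An odd location cannot by itself overrule a structurally supported name.
5. Keep the label if the evidence backs it. Enter "uncertain" if the evidence is conflicting, limited to a small domain or unavailable.
6. If a broad match and the neighbors favor the same different function, and the tail cluster copy fills the original role, enter that function as putative. Save the old label, release and evidence so others can retrace the change.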